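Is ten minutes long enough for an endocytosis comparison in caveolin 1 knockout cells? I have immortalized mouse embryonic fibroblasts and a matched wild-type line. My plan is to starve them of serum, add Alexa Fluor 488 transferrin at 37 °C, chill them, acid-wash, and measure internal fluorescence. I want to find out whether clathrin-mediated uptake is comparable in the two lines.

Yes, ten minutes suits this experiment. The time to worry about a short assay in these cells is when you add a glycosphingolipid and ask where it settles. Some immortalized knockout fibroblast lines take up that lipid normally at first, then pile it up in late endosomes or lysosomes during hours of exposure. Experience with that varies from lab to lab, so people who need it should verify it in their own cultures.

Your cargo is transferrin, you are loading no glycosphingolipid, and you are asking about entry. Transferrin also starts recycling to the surface within minutes, so an incubation of several hours would mostly report the balance between uptake and release.

Use the same probe concentration and timing for both lines. Include cells labeled on ice without the acid wash to measure surface receptor binding, and cells labeled on ice with the wash to measure background. Subtract the background and express internal signal relative to surface binding. With those controls in place, run the ten-minute assay as planned.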